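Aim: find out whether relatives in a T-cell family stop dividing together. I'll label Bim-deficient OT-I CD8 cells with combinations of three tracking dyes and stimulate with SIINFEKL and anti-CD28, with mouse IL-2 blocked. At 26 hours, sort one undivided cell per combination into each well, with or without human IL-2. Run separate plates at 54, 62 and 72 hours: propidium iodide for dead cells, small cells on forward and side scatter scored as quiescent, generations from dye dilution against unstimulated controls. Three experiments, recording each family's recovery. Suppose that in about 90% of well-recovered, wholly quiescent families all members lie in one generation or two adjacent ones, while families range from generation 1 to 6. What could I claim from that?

The obvious reading is that relatives stop together, while families differ widely in when they stop.

Could scoring quiescence by size mislead me? Cycling CD8 blasts are much larger than resting cells, even just after division, so errors should mainly involve cells in transition. Large resting cells would exclude a family from the count, and a small cell with one division left would shift its score by one generation. Neither plausibly creates tight families spread across generations 1 to 6, especially as generation is measured independently by dye.

The reading holds. Among well-recovered, quiescent families, about 90% stop within one division of each other, consistent with a division limit inherited from the founder.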